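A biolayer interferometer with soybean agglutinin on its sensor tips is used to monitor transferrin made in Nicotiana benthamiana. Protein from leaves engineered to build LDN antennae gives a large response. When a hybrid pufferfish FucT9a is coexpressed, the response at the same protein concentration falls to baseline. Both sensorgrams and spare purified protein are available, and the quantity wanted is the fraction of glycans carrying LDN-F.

Measure by mass whether the fucosylated antennae contain GalNAc. The need follows from how the response arises.

Divide the antennae into LDN (a), LDN-F (b), fucosylated terminal GlcNAc (c) and others lacking GalNAc (d). Only a binds, so a baseline response implies b + c + d ≈ 1, leaving b undetermined. With hybrid FucT9a, expect substantial c and limited b. Schistosome FucTD or FucTE also suppresses binding, but gives mostly b.

To separate the terms, release glycans with PNGase A and label with anthranilic acid. Record negative-mode spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion, which should strip all antennae from the control lacking FucT9a. Both b and c survive, differing by one GalNAc, or 203 Da. On a core bearing xylose and fucose, single LDN-F appears at m/z 1860 and fucosylated GlcNAc at 1657. Divide each product's intensity by total glycan intensity after digestion, and report both shares.

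These estimates are semiquantitative, and the enzyme expectations rest on one carrier in one host, so cross-check with an anti-LDN-F blot.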